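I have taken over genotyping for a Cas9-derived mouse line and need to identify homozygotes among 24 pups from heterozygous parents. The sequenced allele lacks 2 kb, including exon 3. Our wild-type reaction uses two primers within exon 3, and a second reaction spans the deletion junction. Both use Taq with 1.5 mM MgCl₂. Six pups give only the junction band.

A band appears when both primers bind and Taq extends them. With a tiny indel under a primer, the nearly intact site can still prime, and I would then test hotter annealing and lower magnesium on known mutants, since labs differ on what suffices. This allele has lost both binding sites entirely, leaving no near match to suppress. I will keep the standard conditions, check that the usual wild-type, heterozygous and water controls behave, and record those six pups as homozygous.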